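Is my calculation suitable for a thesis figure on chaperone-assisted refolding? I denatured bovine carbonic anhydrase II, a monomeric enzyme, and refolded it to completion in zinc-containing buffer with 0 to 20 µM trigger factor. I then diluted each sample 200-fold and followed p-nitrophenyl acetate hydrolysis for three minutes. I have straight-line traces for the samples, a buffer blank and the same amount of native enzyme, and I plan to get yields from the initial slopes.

Yes, initial slopes are appropriate here. Use yield (%) = 100 × (sample rate − blank rate)/(native rate − blank rate). Keep the blank correction, since your ester hydrolyzes spontaneously, and match the temperature and substrate concentration across cuvettes.

Early rates become misleading when an enzyme must assemble from subunits and a reversibly binding chaperone comes along into the assay. With GAPDH and trigger factor, for instance, nearly native subunits keep rebinding the chaperone before they can form tetramers. The trace bends upward, sometimes for ten minutes or more, and the opening slope misses more activity at higher chaperone concentrations. In that situation, you would record past the bend and use the steepest linear part.

Your carbonic anhydrase works as a monomer, so there is no assembly step for trigger factor to delay. Your straight traces are consistent with that. You have no reason to extend the runs or search for a later slope. Fit the initial linear region as planned, and plot the percentages against trigger factor concentration.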